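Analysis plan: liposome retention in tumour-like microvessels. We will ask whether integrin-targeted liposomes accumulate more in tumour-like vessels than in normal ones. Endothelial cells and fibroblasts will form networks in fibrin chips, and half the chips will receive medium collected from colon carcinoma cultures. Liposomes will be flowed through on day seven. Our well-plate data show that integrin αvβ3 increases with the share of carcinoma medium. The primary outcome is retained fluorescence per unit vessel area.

Retained fluorescence arises only where liposomes first reach a vessel, so it reflects delivery as well as binding. Conditioned medium at half or more raises integrin expression further but deforms networks until flow is unreliable. Choosing the dose from our plates could therefore make failed delivery look like failed targeting.

We will fix the dose by on-chip perfusion before comparing liposomes.

1. Pilot chips will receive one-third conditioned medium from 48 hours, with supplements at normal final strength. Because support for this fraction is qualitative and limited to one tumour line, we will also try one-quarter and matched cell-free medium.
2. Supplemental VEGF and FGF will stop at 24 hours, including in controls, as one-third is known to work on that schedule. Parallel chips will keep both, since unconditioned networks can also perfuse that way.
3. We will adopt a condition that gives wider, tortuous vessels and reliably passes 70 kDa dextran on day seven.

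In the main experiment, dextran passage will be confirmed before liposomes are added. We will compare retention per perfused vessel area and report perfusion failures for each group.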